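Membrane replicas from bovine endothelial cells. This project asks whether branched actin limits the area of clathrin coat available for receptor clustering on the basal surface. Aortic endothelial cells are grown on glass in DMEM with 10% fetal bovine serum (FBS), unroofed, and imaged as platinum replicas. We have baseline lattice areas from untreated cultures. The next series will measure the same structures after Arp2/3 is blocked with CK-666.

Replicas of cells given CK-666 in 2–10% serum still contain abundant branched actin. Dosing the growth medium therefore understates what Arp2/3 contributes. Steps 1, 2 and 5 matter most.

1. Move attached cells into DMEM with 0.1% FBS for about 18 hours. At this serum level, the drug leaves only occasional small networks.
2. Add 4 µL of 100 mM CK-666 to 2 mL of L-15 with 0.1% FBS, giving 200 µM. Incubate for 4 hours at 37°C without added CO₂, since L-15 is formulated for air.
3. Run identically starved coverslips with 0.2% DMSO, and leave others in 10% FBS. Starvation itself modestly increases flat lattice size and number, so the starved vehicle group is your baseline.
4. Plunge coverslips into ice-cold 100 mM PIPES-KOH, pH 6.9, containing 1 mM MgCl₂, 1 mM EGTA and 2 µM phalloidin. Sonicate for one second and fix at once in 2% glutaraldehyde. Speed matters because branches regrow within 30 seconds in warm, drug-free medium with serum.
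5. Record the fraction of lattices touching branched actin in each group. Controls should keep their networks, and most treated lattices should have none. Disregard unbranched filaments, which persist. A changed cell edge does not prove inhibition at lattices, and a negative result is inconclusive while branches remain common.
6. Count and measure flat, domed and spherical lattices. Confirm any enlargement by fluorescence in intact cells to exclude an unroofing artifact.
7. Test reversibility by switching to warm L-15 with 10% FBS and unroofing every 30 seconds. Switch vehicle coverslips too, because serum is also being restored.

The serum evidence is qualitative and covers substrate-attached membranes, so pilot these conditions in your cells. If they detach, skip overnight starvation and try 100 µM for 4 hours in 0.1% FBS. If serum is indispensable, keep it and report partial inhibition.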